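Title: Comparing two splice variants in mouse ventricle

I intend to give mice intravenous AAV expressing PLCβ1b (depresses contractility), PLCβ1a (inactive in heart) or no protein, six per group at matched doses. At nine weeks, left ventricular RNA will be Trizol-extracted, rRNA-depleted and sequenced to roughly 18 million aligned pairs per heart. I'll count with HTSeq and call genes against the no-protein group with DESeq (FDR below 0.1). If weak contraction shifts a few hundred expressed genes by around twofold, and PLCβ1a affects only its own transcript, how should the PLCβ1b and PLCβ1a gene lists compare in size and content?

Let's start with what we count, which is read pairs assigned to each gene, relative to the rest of the library. HTSeq at gene level pools the two splice variants under Plcb1. Provided the transgene sequence aligns to the mouse reference, both overexpression groups should show that gene going up. We would need reads from the distinct 3′ ends to tell the variants apart.

What else could produce a list? AAV exposure can alter transcription, but our no-protein group receives a matched dose, so that response should largely cancel. The transgene could also take up reads and make other genes look lower, but it would need an enormous share of the library to hurt depth, and DESeq's median-based normalisation is barely moved by one abundant transcript or a few hundred changed genes.

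Could we miss the real changes? With 18 million pairs, moderately expressed genes have hundreds of counts. If we take biological variation as roughly 20–30%, six hearts per group give a standard error of roughly 0.2–0.25 on the log2 scale, against an effect of 1. We should recover most twofold changes, losing mainly those in scarce or variable transcripts.

Now we consider what happens when nothing else changes, as stipulated for PLCβ1a. An FDR of 0.1 does not call 10% of all genes. The threshold adapts to the evidence, so with only one true change it stays very strict and admits few or no extras.

We should therefore see a very lopsided pair of lists. PLCβ1b should give a few hundred genes, comprising Plcb1 and most of the contraction-associated changes, with up to about a tenth expected to be false. PLCβ1a should give Plcb1 alone or with a handful of strays. The overlap should be essentially Plcb1, and the PLCβ1b list will include downstream consequences of weak contraction as well as any direct signalling effects.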